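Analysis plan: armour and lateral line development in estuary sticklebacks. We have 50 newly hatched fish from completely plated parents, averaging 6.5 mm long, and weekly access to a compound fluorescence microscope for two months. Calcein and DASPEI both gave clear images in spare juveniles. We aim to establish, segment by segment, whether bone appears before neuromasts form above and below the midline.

No fish will receive DASPEI twice, because repetition reportedly causes unreliable labelling that could make neuromasts seem late or lost. Ten fish will provide plate histories through weekly calcein alone (0.2%, 10 minutes). Each week, five others will receive calcein, then DASPEI (0.025%, 15 minutes) a day later, and be imaged and retired. We will infer the neuromast sequence by ordering these fish by plate count. Evidence for the restriction is slight and mixed across laboratories, so anyone relaxing it should first compare restained fish with stage-matched, previously unstained siblings throughout the schedule.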